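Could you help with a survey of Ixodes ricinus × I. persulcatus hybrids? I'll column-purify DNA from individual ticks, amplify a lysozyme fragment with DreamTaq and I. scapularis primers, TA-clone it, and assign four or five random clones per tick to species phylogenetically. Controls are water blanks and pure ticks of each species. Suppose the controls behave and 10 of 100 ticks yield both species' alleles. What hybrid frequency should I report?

A hybrid is recognised here only if both alleles appear among a few clones. Even with equal amplification, all clones from a heterozygote will come from one species 12.5% of the time with four clones and 6.25% with five. That alone is a modest loss, turning ten detections into roughly eleven heterozygotes.

Unequal amplification could matter more. The primers come from a third species and may match the two targets differently. Each pure control can give a good band because its allele has no competitor, so these controls cannot reveal bias. A 70:30 product ratio would hide about 17–25% of heterozygotes, while 90:10 would hide about 59–66%, making ten detections represent roughly 25–30 ticks. A per-cycle advantage of only about 8% over 30 cycles produces the latter ratio. Such bias is quite plausible with these primers, although its size cannot be inferred from the information given.

A single locus also limits what can be counted. Every F1 carries both alleles, but only half of first-generation backcrosses do, so any later-generation hybrids will be undercounted however many clones are read.

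The defensible report is that 10% of ticks showed both species' lysozyme alleles, with a 95% interval of roughly 5–18%. This is a detection rate that probably underestimates hybrid frequency, and a corrected figure requires a test. Equal mixtures of the two species' genomic DNA, or known F1 ticks, should go through the whole procedure with several dozen clones scored. A balanced result would support about 11% heterozygotes at this locus. A skewed one would call for retyping the 90 apparently pure ticks with species-specific assays. Estimating all hybrids, including backcrosses, requires additional unlinked nuclear markers.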